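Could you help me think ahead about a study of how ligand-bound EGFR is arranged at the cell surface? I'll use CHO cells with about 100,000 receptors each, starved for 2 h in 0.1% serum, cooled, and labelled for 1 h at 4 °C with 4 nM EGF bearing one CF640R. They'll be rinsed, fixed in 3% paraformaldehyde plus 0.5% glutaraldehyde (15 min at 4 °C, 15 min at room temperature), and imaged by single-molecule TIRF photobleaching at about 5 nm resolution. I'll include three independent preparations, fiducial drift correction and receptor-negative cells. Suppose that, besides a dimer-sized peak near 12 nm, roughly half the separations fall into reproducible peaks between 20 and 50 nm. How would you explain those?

I would read those peaks as EGF-bound receptors in oligomers larger than dimers, with a fairly regular arrangement, under your labelling conditions.

Two EGF molecules on one dimer account for about 12 nm, but a dimer cannot span 20 to 50 nm. Those distances fit labels on different subunits of a larger assembly. Unrelated neighbours will contribute some pairs at your density, roughly 50 to 100 receptors per square micrometre, but they give a smooth background without preferred spacings. Your drift correction and receptor-negative cells cover stage movement and nonspecific spots.

Could the fixative have built the assemblies? Aldehydes form short bridges between groups that are already nearly touching. To create this pattern, they would have to capture a large share of diffusing receptors at the same few spacings in every preparation. Receptors are greatly outnumbered by other membrane proteins, so chance crosslinking would mostly pin them to unlabelled neighbours. Cold slows their movement, glutaraldehyde immobilizes them quickly, and you add no multivalent antibody that could gather them afterwards. Fixation is therefore an unlikely explanation.

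Use the peak positions to test models of oligomer geometry. Having half the separations in those peaks doesn't mean that half the receptors are in oligomers, because larger complexes offer more possible pairs and only occupied sites are visible. You can report a dimer-sized spacing together with a substantial population of ordered, higher-order complexes.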